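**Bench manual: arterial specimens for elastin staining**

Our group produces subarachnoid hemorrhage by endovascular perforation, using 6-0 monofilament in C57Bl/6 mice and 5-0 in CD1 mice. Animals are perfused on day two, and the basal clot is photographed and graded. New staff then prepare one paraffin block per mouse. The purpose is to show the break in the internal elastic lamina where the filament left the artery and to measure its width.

1. Map each strain and filament pairing in freshly euthanized pilots. Advance about 2 mm past resistance, leave the filament in, and gently expose the skull base to see its exit. An empty hole is hard to find, and resistance does not prove you reached the bifurcation.
2. **In study mice, divide the internal carotid under direct vision, flush with the carotid canal's inner opening.** This matters most. In C57Bl/6, the usual exit appears to be proximal, probably because the filament cannot follow the sharp bend just inside the skull. A bifurcation-only block could lose most tears, and perhaps half or more even in CD1.
3. Make the far cuts beyond the bifurcation, retaining the beginnings of the middle and anterior cerebral arteries, because some animals perforate farther along.
4. Section from the proximal end. Accept a breach only with intact vessel on both sides, since scissors also break elastin.
5. Otherwise, inspect the stump in the skull base, where the tear may remain. If this keeps happening, consider decalcifying artery and bone together.

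These landmarks lack histological validation, and strain effects have not been separated from filament size, so let your pilots guide you.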